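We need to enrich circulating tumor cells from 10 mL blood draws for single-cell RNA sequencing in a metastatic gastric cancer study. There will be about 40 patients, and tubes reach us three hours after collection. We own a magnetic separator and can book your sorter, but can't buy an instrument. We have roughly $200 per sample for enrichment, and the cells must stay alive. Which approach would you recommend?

I'd use magnetic negative depletion, then sort live cells into plates. This keeps the EpCAM-low cells that positive capture can miss in gastric cancer.

1. Collect into EDTA, transport at room temperature and process on arrival. Avoid fixative tubes.
2. Deplete with a whole-blood kit such as EasySep Direct Human CTC Enrichment. Check magnet compatibility and get a quote for 10 mL per sample, allowing for sorter fees.
3. Stain for 20 minutes on ice for CD45, CD235a, EpCAM and EGFR, adding calcein AM and DAPI for viability. Pool CD3, CD14, CD16, CD19, CD20 and CD56 in a lineage channel separate from CD45.
4. Index sort live CD235a-negative cells through a 100 micron nozzle at low pressure. Take EpCAM- or EGFR-positive cells first, regardless of CD45, flagging lineage-positive ones for verification. Then take some CD45-negative, marker-negative cells and a few control leukocytes.
5. Collect into lysis buffer with RNase inhibitor, spin, and freeze at -80°C for Smart-seq2 or similar. Confirm tumor identity by expression and inferred copy number.

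Some CTCs carry CD45, so depletion may remove them. How many is uncertain in gastric cancer, so compare a few patient draws with red cell lysis alone, and skip depletion if the loss justifies longer sorts.

Expect zero to a few dozen CTCs per draw, too few for routine droplet sequencing, and collect before treatment where possible.

RosetteSep with a density gradient is a good alternative if your magnet doesn't fit, though it also targets CD45. EpCAM beads give better purity if you only want epithelial cells.

Before enrolling, rehearse with 50 to 100 AGS cells in donor blood held for three hours, aiming for at least 50% recovery and good cDNA.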